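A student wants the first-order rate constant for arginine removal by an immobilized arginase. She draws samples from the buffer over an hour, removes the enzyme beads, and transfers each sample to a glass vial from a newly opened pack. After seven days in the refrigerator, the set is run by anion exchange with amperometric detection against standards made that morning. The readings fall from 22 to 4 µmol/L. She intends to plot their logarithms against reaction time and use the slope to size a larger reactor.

A direct logarithmic fit would probably underestimate the rate constant and lead her to oversize the reactor. The reason follows from what the detector sees.

Arginine is barely retained by an anion exchanger, so other early substances are integrated with it. Unwashed glass produces such a peak, probably by releasing material from its surface. Although one might expect glass to adsorb arginine, the net error is upward.

Let C be the true concentration and b(s) the apparent arginine contributed by a vial after storage time s. The contributions roughly add, so the reading is M ≈ C + b(s). The term b is around half a µmol/L initially and 2 to 3 µmol/L after a refrigerated week. Fresh standards contain only the initial contribution and cannot cancel the growth.

For first-order removal over reaction time t, it follows that M ≈ C₀ exp(−kt) + b. The readings approach b instead of zero, and their logarithms flatten. If b were 2 µmol/L, her true endpoints would be 20 and 2. The constant would be ln(20/2) = 2.3 per hour, whereas the readings imply ln(22/4) = 1.7 per hour.

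The relative error is (M − C)/C ≈ b/C. Holding it below 5% therefore requires C > 20b, which leads to these steps.

1. Put pure water in several vials of each type. Inject some immediately and others after seven days at 4 °C. This matters because the typical sizes rest on little evidence and may differ between suppliers.
2. Convert the peak at arginine's position to b, and compare 20b with the lowest concentration needed.
3. If glass fails, repeat the time course with samples, standards, and blanks in polypropylene. Expect at most a slight, stable negative blank signal.
4. Calibrate on the day, keep samples within the verified range, and fit ln C against t. The negative of the slope is k.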